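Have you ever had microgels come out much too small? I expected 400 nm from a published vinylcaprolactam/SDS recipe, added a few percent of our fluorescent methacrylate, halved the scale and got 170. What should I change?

Cut the SDS first, to about half its present concentration. Undersized particles are common with hydrophobic or charged comonomers, which can create or stabilise more nuclei. Halving the scale should matter little by itself.

- Check that you halved the SDS and initiator along with the water, since excess SDS readily explains this.
- Compare like with like. A 400 nm swollen microgel can measure 170 nm hot or dried, so run DLS at 20 °C, as the dye may lower the transition.
- Run a dye-free control. If it gives 400 nm, reduce the dye to 0.1 to 0.5 mol%, usually plenty for imaging, or add it just after turbidity appears.

If they are still small, omit the SDS or grow a shell on the existing particles.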